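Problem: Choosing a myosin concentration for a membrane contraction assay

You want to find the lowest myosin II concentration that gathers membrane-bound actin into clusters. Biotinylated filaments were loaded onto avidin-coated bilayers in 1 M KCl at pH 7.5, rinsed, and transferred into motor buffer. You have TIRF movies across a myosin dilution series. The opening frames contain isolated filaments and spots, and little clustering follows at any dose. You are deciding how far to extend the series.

Likely cause: There may be too little actin to form a connected network, so a threshold from these movies could reflect poor loading. Avidin is positive at this pH and recruits negative actin by attraction. At 1 M KCl that pull is screened, and few filaments reach the biotin pockets.

Remedy: Rebuild the layers before adding more myosin. Load onto avidin at 50 mM KCl, or substitute neutravidin if loading must stay at 1 M. Introduce 10–100 nM actin through a cut tip at ten-minute intervals until density plateaus, usually after two to five rounds. Rinse at the loading salt concentration.

Checks: Look for stationary lines in TIRF. Inspect spots in widefield, since they may be long filaments held at one point. Run unbiotinylated filaments in parallel, and change to neutravidin if many remain. Support for these salt choices is mainly qualitative, and later buffer changes can affect attachment to avidin, so measure coverage again in motor buffer.

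Then repeat the original myosin series on layers of matched starting density and find the lowest dose that produces clusters.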